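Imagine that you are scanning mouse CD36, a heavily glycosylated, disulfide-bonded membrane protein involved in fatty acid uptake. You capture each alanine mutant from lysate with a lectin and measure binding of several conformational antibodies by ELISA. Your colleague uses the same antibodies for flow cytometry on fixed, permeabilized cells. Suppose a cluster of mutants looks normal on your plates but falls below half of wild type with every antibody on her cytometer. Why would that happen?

Nobody knows for certain. The same split occurs in one region of the hepatitis C envelope complex, where lectin ELISA flags far fewer mutants as misfolded than flow does. Perhaps solubilized, captured protein displays its epitopes differently. Perhaps a nearly saturated ELISA conceals partial losses. Both are guesses, and neither need apply to CD36.

You will be tempted to pick a winner, but neither assay is established as the better measure of folding. Each tells you how one preparation binds antibodies, so your normal wells do not prove that the fold tolerates these changes.

What you can test is whether dilution matters. Titrate each antibody against wild type to find its linear range. Then divide replicate transfections of the disputed mutants among flow, your usual ELISA and the diluted ELISA, with wild-type, mock, misfolded and expression controls. Subtract mock, normalize to wild type and flag any mutant below 50% with every conformational antibody.

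If dilution closes the gap, adopt it. If the gap remains, retest that region both ways, report the discordant mutants as format-dependent, and require a stability or functional result before calling it tolerant.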